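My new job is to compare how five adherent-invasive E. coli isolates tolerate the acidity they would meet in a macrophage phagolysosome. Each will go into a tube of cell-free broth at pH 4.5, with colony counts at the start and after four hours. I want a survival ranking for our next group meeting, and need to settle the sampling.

I'll mix each tube thoroughly before sampling, then dilute in neutral buffer and plate. Survival is the final CFU per mL divided by the starting value.

Falling counts would need more thought in THP-1 cultures under gentamicin, where some of these bacteria exit alive and never appear in the lysate. My tubes contain no host cells to leave, so each aliquot represents the whole population and there is no separate release to measure.

I'll run independent cultures with neutral-pH controls and rank the five directly by surviving fraction.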